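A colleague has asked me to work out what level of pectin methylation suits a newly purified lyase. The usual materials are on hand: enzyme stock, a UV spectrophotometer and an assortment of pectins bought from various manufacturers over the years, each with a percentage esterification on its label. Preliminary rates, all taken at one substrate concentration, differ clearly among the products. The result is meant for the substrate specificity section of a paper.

These pectins came from different manufacturers, so their chains are unlikely to be equally long. Many lyases run faster on shorter material, and length can explain more than degree of methylation (DM) does. The evidence is correlational and has exceptions, so I have to test it here.

I'll begin by expanding the assortment to roughly fifteen, including polygalacturonic acid and independent products with overlapping DM. Rhamnogalacturonans stay out because their backbone is different. Everything goes through size-exclusion chromatography alongside pullulan standards, giving me apparent number-average molecular weight (Mn) and exposing broad or low-mass peaks. Should the profiles match, I can forgo adjusting for size.

Labels can be wrong, too. A colorimetric assay will give galacturonic acid (GalA), and saponification will release methanol and acetate, whose molar percentages of GalA are DM and degree of acetylation (DA).

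Next come initial rates at 232 nm, all initially at 0.5 mg/mL in pH 8 buffer with 1 mM calcium. Using z = (value − mean)/SD, my model is rate = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zDA. The square accommodates a peak at middling DM, and DA below about 4% is the first thing I'd sacrifice. Before comparing the size and methylation contributions, I'll look for strong DM–Mn correlation and rerun the fit without each pectin. Extra cuvettes aren't extra substrates, so if I can get only a few products, I'll rely on size-matched comparisons.

That leaves concentration. Km can swing tenfold or more with methylation while Vmax changes much less, letting a preference fade or flip as substrate rises. I'll take three pectins sharing a high Mn, at about 0, 55 and 80% DM, through 0.01–2 mg/mL and fit v = Vmax·S/(Km + S). I want Km and Vmax/Km, though a curve that never bends yields only the latter. Sagging rates at the upper end could be calcium thickening the solution.

The paper will show activity versus measured DM, annotated with Mn and concentration. Any preference must hold after accounting for size and fit the kinetics. I can say nothing about how the methyl groups are arranged.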